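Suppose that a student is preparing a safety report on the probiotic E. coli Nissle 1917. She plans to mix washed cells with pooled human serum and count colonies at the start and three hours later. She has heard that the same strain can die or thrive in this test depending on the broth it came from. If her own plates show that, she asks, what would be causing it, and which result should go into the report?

She has heard correctly. Nissle grown in LB is readily killed by human serum, whereas Nissle grown in M9 glucose multiplies dozens of times over in three hours. Cells taken straight from the feces of mice carrying only Nissle resist serum too.

As for why, the mechanism is unsettled. We can tell her that prior growth conditions change the outcome, but we cannot name what protects the cells. Nor does a similar outcome show that the flask and the mouse gut protect them in the same way.

Fortunately, she can do the test properly without that explanation. She should shake one culture in LB and another in M9 with 0.5% glucose and 1 mM thiamine, both for 24 hours at 37 °C. After washing in PBS, she brings each to 2 × 10⁷ cells/mL, adds 25 µL to 75 µL of serum, and plates before and after three hours at 37 °C without shaking.

Both results go into the report, each with its medium. Survival after either one decides the classification, so she lists Nissle as potentially serum resistant.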